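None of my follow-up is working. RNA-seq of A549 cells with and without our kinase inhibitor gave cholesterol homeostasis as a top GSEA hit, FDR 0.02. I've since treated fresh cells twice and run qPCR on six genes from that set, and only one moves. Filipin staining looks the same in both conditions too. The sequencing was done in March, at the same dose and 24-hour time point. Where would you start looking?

I'd start with the March data, because the hit may be weaker than it looks. Plot the leading-edge genes per sample. Were your six among them, and did they shift enough for qPCR, roughly 1.5-fold? If not, test the strongest movers.

Gene set permutation gives optimistic FDRs for coregulated sets like this one. If you permuted phenotypes instead, very similar replicates can let a few abundant genes carry a set. If signal-to-noise spread keeps widening with count, rerun preranked with the classic statistic. Either way, cross-check with camera.

If March looks convincing, suspect culture conditions, since these genes follow serum lot, density and feeding. Next comes degraded inhibitor. Repeat under March's conditions with old and fresh compound, blotting for a target phosphosite. Include a statin as a positive control for HMGCS1 and INSIG1 induction. Unchanged filipin says little, as it can miss modest changes.

If the kinase is inhibited and the statin works, but the leading-edge genes stay flat, I'd drop this hit.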